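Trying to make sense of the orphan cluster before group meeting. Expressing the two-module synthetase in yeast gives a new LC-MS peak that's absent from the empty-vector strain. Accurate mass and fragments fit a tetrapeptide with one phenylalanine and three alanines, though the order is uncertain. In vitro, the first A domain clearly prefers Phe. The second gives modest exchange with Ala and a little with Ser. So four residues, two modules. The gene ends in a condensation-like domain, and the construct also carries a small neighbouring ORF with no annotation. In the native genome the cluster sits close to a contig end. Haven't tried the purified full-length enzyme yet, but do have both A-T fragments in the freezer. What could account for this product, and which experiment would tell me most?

The likeliest explanation is iterative use of module 2, with Phe loaded once and Ala added three times. Fungal synthetases can reuse modules, and a terminal condensation-like domain often releases the product by cyclisation, so it may also set the chain length. Modest Ala exchange is no objection, since exchange depends on the reverse reaction and need not track incorporation.

The other possibilities, in order, are these:

- The small ORF may assist the synthetase or join shorter products. Expressing the synthetase without it tests that.
- A yeast enzyme may extend or modify a shorter product, which the empty-vector control cannot exclude.
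- The gene may be truncated or the cluster incomplete at the contig end. That could make the native product different, but missing modules cannot explain what your construct makes in yeast.

The most informative experiment is reconstitution with purified full-length enzyme. Prime 2 to 5 µM protein with 0.5 µM Sfp and 100 µM CoA in 50 mM HEPES pH 7.5 and 10 mM MgCl2, then add 5 mM ATP and 1 mM each of Phe and Ala. Incubate at 25 °C, sample at one hour and overnight, and compare retention time and MS/MS with the yeast peak. Omit ATP and each amino acid in turn. A match shows that the synthetase alone suffices, and trideuterated Ala should add 9 Da. If nothing forms, add the ORF protein or empty-vector lysate.

The frozen A-T fragments can confirm Phe and Ala loading by intact MS, and are a quick first look at iteration, because a module can build up several residues on its own carrier. Prime the second fragment, give it excess Ala and ATP, and look for +71.0, +142.1 and +213.1 Da over holo. If you see multiples, repeat with about two equivalents each of Ala and ATP, which should favour single loading. Multiples would support iteration, but a single Ala would not exclude it, since extension may need a condensation domain. If the full-length protein proves difficult, do the ORF deletion and mutate each carrier serine in yeast instead.

Before group meeting, check whether the ion is cyclic (protonated m/z 361.187) or linear (379.198). If it is cyclic, there is only one possible order, leaving just the stereochemistry for Marfey's analysis. Also search your existing data for a Ser analogue at +15.995 and for products with one Ala more or fewer, which would support iteration.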